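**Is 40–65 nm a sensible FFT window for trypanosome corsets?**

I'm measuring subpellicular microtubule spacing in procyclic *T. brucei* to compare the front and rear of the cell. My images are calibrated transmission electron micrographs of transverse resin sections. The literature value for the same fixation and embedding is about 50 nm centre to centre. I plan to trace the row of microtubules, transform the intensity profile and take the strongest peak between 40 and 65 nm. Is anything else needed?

**Best answer:** That window is reasonable, so go ahead.

Predicted windows do cause trouble for this array in expansion microscopy. There, people multiply 50 nm by the gel's expansion factor, but the corset can enlarge more than the gel does, and its peak lands beyond the expected range. Those images need a broad search before a window is chosen. Your cells are in resin, and your reference comes from the same preparation, so you have no expansion factor to get wrong.

Use stretches where the microtubules appear as clean circles, since oblique cuts can lengthen the apparent spacing. Run your line through their centres, subtract the mean intensity and take the transform. Your window corresponds to about 15–25 cycles/µm, and the spacing is the reciprocal of the peak frequency. Average within each cell profile before comparing front and rear, because neighbouring stretches are not independent.

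Report the distances as measured and state how you fixed and embedded the cells. Resin processing can shrink specimens somewhat, but that applies to your reference too and gives you no reason to move the window.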